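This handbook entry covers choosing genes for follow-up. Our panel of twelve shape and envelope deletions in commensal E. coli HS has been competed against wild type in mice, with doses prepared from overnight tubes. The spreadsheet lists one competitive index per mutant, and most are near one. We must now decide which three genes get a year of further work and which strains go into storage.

Stationary-phase cells can hide a shape defect and much of its colonization cost, so this ranking could discard important genes. How commonly that happens is unknown.

1. Image each mutant growing and at rest, because those that change most need retesting first.
2. Before shelving a gene as unimportant, compete exponential and stationary inocula at equal viable doses, since growth inside mice may not expose defects.
3. Divide recovered mutant/wild-type ratios by each dose's plated ratio to correct for uneven mixing.
4. Rank using both indices, because a deficit in either deserves attention.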